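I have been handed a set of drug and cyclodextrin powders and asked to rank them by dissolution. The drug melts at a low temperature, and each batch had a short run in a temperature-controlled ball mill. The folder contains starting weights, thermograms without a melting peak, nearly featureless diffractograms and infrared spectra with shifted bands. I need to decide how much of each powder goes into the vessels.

What do I actually know about content? The weights only tell me what entered the jar. Temperature control cannot prevent momentary heating and shear where the balls strike, and a partly decomposed sample could produce everything in this folder. If a third or more were gone, I might rank the batches by drug survival and call it dissolution.

So HPLC comes first. I will extract several portions per batch and include an unmilled mixture to show that the extraction works. Intact drug divided by powder mass gives my real loading, and target dose divided by that loading gives the amount to weigh. I cannot borrow a correction factor, because the evidence is too limited and some drugs mill perfectly well.

Where loading falls short after allowing for water, I will extend the extraction and ask for rinses of the jar and balls. A large unexplained gap means I should propose spray-dried and freeze-dried versions, since bigger portions would carry more carrier and breakdown products. At the end, dissolved drug plus residue should equal the assayed dose.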